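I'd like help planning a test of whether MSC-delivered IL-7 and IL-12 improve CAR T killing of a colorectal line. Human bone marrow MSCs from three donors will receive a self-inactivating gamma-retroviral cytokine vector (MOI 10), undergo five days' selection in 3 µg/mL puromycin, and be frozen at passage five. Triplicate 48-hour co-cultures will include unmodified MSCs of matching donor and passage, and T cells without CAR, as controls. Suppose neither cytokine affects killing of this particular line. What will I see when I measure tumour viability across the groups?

I start with what the viability assay responds to, since the method isn't specified. ATP, resazurin and tetrazolium signals come from every living cell in the well, including MSCs and T cells. IL-7 and IL-12 could increase T-cell survival or metabolism without changing killing, which would look like extra surviving tumour. That could be small over 48 hours, but it matters if T cells are numerous and few tumour cells remain. I would use tumour-expressed luciferase or absolute counts of labelled live tumour cells.

Next I ask what distinguishes the two MSC preparations if the cytokines do nothing. Only one has been transduced and selected, and matching passage doesn't match population doublings. If that left the engineered cells less suppressive or less supportive of tumour growth, it could mimic a cytokine benefit. However, they would need to change substantially, whereas they have the same donor and culture stage, and MSCs have limited time to alter CAR killing in this assay. With recovered cells plated at equal viable numbers, I expect any difference to be modest. Puromycin carryover worries me less still, because medium changes and washing after thawing should dilute it far below toxic levels.

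With a tumour-specific readout, I therefore expect high viability in the groups containing T cells without CAR, with either kind of MSC, allowing for some background killing. CAR T cells should lower viability, assuming the line carries their antigen, and by about the same amount with engineered and unmodified MSCs. There may be donor-to-donor shifts, but there should be no consistent added benefit, even if IL-12 raises interferon-gamma. I would choose an effector ratio giving partial killing so that this equality is informative. If a consistent gap did appear, I would test identically selected control-vector MSCs or neutralise the cytokines before crediting them with it.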